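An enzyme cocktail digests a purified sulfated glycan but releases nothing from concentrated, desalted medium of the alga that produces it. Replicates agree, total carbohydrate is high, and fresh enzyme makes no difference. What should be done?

Purify the glycan by anion exchange and digest again, treating the present result as inconclusive. My first suspicion is that the concentrate inhibits the reaction. Concentrating and desalting retain other polymers, and enzymes for diatom sulfated mannan can fail completely on such material yet work after chromatography. Other sulfated glycans may be responsible, but the inhibitor is uncertain, so test whether your system behaves this way.

Spike the purified glycan into the concentrate and digest it alongside glycan alone and concentrate alone, each with a no-enzyme blank. Use a spike that normally gives a clear mid-range signal, such as 0.5 mg/mL. This separates inhibition from missing or resistant substrate.

1. If the spike isn't digested, check the reaction conditions and then look for inhibitors. Desalted samples may lack the salt or calcium that marine enzymes need, so match the pH and ions to the working reaction. Concentration also enriches other polyanions, proteins and phenolics that can bind enzymes. Try fivefold and twentyfold dilutions with a constant spike, and add about 0.1 mg/mL BSA. Add finished digest to the concentrate too, because a lost signal there means detection is at fault.

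2. If the spike is digested, the target may be scarce. High total carbohydrate could be entirely other polymers. Acid-hydrolyse a portion and compare its monosaccharides with those of the purified glycan. If the characteristic sugars are missing, check the filters and permeate for losses, carry a spike through the whole workup, and try medium from a later growth stage.

3. If the spike is digested and the right sugars are abundant, the secreted form is probably different or masked. Extra sulfation, acetylation or branching can block the first enzyme and stall the whole cocktail, particularly if your reference came from cells or was extracted with alkali. Put the concentrate through the reference's purification procedure, or test protease and mild alkali treatments separately.

For the purification, load the concentrate on a Q resin, elute in steps from 0.25 to at least 2.5 M NaCl and locate the target by acid hydrolysis. For diatom sulfated mannan, start with a 1.35 M wash and 2.5 M elution. Exchange each fraction into assay buffer and digest again, with and without a spike. Check digests by carbohydrate PAGE as well, since a few internal cuts can shift a polymer without releasing measurable sugar. If the purified fraction still resists, compare it with the reference by NMR and sulfate analysis. Report "not detected" by this assay only if column recovery and spike digestion are both good.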